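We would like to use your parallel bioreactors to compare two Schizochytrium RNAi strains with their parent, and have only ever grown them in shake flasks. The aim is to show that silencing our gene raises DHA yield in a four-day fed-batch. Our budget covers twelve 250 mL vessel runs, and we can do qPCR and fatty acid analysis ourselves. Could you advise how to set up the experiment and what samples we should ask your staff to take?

I'd run the parent and both RNAi strains in quadruplicate, as two rounds of six vessels with two per strain in each. Give every vessel its own seed culture and randomise positions. If you have an empty-vector or non-targeting strain, run four strains in triplicate instead, since that controls for transformation effects.

Start with your flask medium, 40 to 60 g/L glucose and a 5 to 10% inoculum matched for age and biomass. Typical settings are 28 °C, pH 6.5 and 20 to 30% dissolved oxygen. Aim for nitrogen exhaustion at 24 to 36 hours, then keep glucose at 10 to 30 g/L. Control pH with NaOH or KOH, because ammonia delays oil accumulation.

Ask us for:

- Supernatant from 1 mL at inoculation and twice daily, for glucose and nitrogen.
- Washed pellets from 3 mL daily, for dry weight and fatty acids.
- Pellets from 1 mL at 24, 60 and 96 hours, frozen immediately for RNA. Knockdown in Schizochytrium can weaken during a run, possibly because it lacks the RNA-dependent RNA polymerase that amplifies silencing, so compare with the parent at each time.
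- A larger final harvest, contamination checks, and the feed, volume and oxygen logs.

Choose your main endpoint beforehand, ideally grams of DHA per gram of glucose consumed, and also report titre and percentage of fatty acids. Confirm that useful knockdown lasts to 96 hours in nitrogen-starved flasks before booking, and start on a Monday so that harvest falls on Friday.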